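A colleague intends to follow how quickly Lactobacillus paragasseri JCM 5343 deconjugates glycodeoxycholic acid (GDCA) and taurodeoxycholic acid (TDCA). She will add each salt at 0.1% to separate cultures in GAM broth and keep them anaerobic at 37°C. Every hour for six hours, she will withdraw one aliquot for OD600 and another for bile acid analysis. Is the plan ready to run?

The GDCA arm needs attention, because every measurement depends on drawing a representative liquid aliquot. GAM can slowly turn solid with 0.1% GDCA, though this rests on informal observation. The later samples could then be impossible to pipette properly. TDCA is usable at 0.1% despite having the same deoxycholate core, so it is no guide to how GDCA will behave.

She should spend six hours on a pilot containing GAM alone, 0.05% GDCA, 0.1% GDCA and 0.1% TDCA. Each needs an inoculated and an uninoculated tube, incubated as planned and tilted hourly. She should also look for precipitate, which raises OD600 and which this strain forms on TDCA agar.

Her working plan should be 0.05% GDCA, a level that allows six hours of readings with this strain. She must state both starting concentrations, since the fraction deconjugated would refer to unequal doses. Agar would not supply her time course. She should keep 0.1% if it stays fluid, use 0.05% if only the higher dose thickens, and try less if both do.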